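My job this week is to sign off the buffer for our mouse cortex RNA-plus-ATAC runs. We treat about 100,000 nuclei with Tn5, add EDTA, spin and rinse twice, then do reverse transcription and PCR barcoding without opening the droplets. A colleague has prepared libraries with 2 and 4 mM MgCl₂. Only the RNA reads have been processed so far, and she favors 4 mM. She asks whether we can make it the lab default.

Approving this on RNA alone could lock in noisier chromatin data for every future run. The same magnesium increase tends to lower ATAC FRiP, the fraction of reads in peaks. The working explanation, still largely inference, is that rinsed nuclei carry transposase that magnesium switches back on, along with spare adapters that serve as primers. Finding little RNA in the ATAC library wouldn't reassure me, because this background is genomic.

I'll process her ATAC reads first, though a drop needn't send us back to 2 mM. I can keep 4 mM and premix two suppressors ahead of encapsulation. One is a DNA duplex our primers can't amplify, at 1 µM final, as bait for Tn5. The other is the adapter's complement, at 0.5 µM final, capped at the 3′ end so polymerase can't extend it.

From a single batch of cortex nuclei, I'll repeat her two conditions alongside 4 mM with each suppressor and with both. After equalizing depth, I'll sign off if FRiP returns to about the 2 mM level and UMIs per nucleus stay at the 4 mM level.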